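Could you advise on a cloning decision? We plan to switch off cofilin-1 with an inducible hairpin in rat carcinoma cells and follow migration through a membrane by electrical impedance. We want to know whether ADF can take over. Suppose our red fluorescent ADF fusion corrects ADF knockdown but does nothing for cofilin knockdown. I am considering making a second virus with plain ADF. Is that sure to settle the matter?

No, but make it anyway. Without it, you could declare the proteins non-redundant when only your fusion falls short. Tagged ADF can rescue its own depletion and still fail at a cofilin replacement that plain ADF manages, and reading migration electrically does nothing to prevent that.

Plain ADF is not guaranteed to rescue, because some substitutions fail with or without a tag. If it expresses poorly, its failure will settle nothing.

Make the construct knockdown-resistant and run it beside the fusion in induced cells. On the same plate, include control cells, induced cells without rescue and induced cells given resistant cofilin-1. Separately, check that plain ADF corrects ADF knockdown. Blot both forms with an antibody against ADF.

Should plain ADF alone restore the trace, report substitution at that expression level. If its band is stronger, match doses before attributing the difference to the tag. Should it also fail, claim a cofilin-specific role in this assay only when its expression is adequate, its self-rescue works and cofilin-1 restores migration.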